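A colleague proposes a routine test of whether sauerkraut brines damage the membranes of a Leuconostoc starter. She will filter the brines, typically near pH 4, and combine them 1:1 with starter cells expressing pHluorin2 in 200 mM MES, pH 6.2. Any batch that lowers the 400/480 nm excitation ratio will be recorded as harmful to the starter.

She should first raise the brines to pH 6.2 with 1 M NaOH. In Listeria innocua, acidic, lactate-rich supernatant from one Lactococcus nisin producer dims pHluorin2 and flattens both peaks despite identical buffering, making the ratio untrustworthy. Brine might do likewise to her starter.

She should also add 440 nm excitation, with emission at 520 nm throughout, and believe a ratio only if that signal is smaller than the average at 400 and 480 nm. Batches lacking this dip should stay in the set and be measured again at pH 6.2.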